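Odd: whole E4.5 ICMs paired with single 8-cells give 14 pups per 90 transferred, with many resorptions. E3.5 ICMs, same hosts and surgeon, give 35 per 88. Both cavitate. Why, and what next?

The likeliest reason is that many of your E4.5 ICMs face the wrong way. Unlike E3.5 ICMs, they have an epiblast face and a primitive endoderm face. Endoderm left facing outward stays on the surface, probably because trophectoderm cannot spread over another epithelium. These embryos cavitate and implant but then resorb, so random pairing could explain the drop from 40% to 16%, provided it holds across recipients.

I would consider these causes, in order:

1. The orientation is wrong. Put the endoderm face against the host. Using donors with a reporter such as Pdgfra-H2B-GFP, turn each ICM under fluorescence in M2 with 300 µg/ml phytohaemagglutinin and nudge the pair together until they stick. Rinse, then recheck orientation in the well.

2. There is too little trophectoderm. Early E3.5 ICMs can still make some, whereas E4.5 ICMs essentially cannot, leaving one host to cover a larger mass. One is normally enough with correct orientation, but you can try smaller, epiblast-rich pieces or a sandwich between two 8-cell embryos.

3. The older ICMs are damaged during isolation. E4.5 embryos are implanting and harder to recover cleanly, so shorten the handling, remove debris and check a few ICMs with a viability dye. Alternatively, culture E3.5 blastocysts for 24 hours, which is also the surer starting point for orienting.

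Next, I would compare oriented and randomly paired E4.5 ICMs, keeping E3.5 ICMs as the control. If you have no reporter, try two hosts or halved ICMs, though neither is a certain fix. Before committing many recipients, stain about ten blastocysts per group for CDX2, SOX2 and GATA4, ideally with labelled donors. Surface endoderm interrupting the trophectoderm favours the first cause, while a well-enclosed ICM with sparse trophectoderm favours the second.

Transfer the best groups into 2.5-day pseudopregnant recipients, at least three per group, and examine some at E7.5 to E9.5 to see when development fails. Score chimerism as well as survival, because some of your 14 pups may come from hosts that excluded the donor.

If these changes don't help, inject a few E4.5 epiblast cells into E3.5 blastocysts, accepting a lower donor contribution. If donor age is not part of your question, simply stay with E3.5.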